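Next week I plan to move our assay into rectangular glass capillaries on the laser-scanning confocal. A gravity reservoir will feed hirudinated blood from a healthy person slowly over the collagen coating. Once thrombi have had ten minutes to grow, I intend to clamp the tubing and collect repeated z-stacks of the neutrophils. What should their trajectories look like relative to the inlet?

Thinking it through, my clamp does the same thing as stopping a pump. Healthy neutrophils around these thrombi favor crawling toward the inlet while blood moves, but they slow down and lose that preference when it stops. I should therefore expect short tracks with no upstream bias, which I could easily misread as poor cell health.

I need whole blood moving through every stack. I will add the dyes to the reservoir, set its height for a wall shear rate of 100 s⁻¹, keep its level steady, and leave the tubing open throughout.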